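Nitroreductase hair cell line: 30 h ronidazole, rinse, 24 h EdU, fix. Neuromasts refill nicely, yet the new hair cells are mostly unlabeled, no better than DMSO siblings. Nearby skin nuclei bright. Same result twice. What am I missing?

Your EdU probably starts too late. Hair cells begin dying well before a 30 h treatment ends, and supporting cell division peaks roughly 15 to 24 h after damage. Many precursors could therefore finish S phase in the ronidazole, spared because they don't yet express nitroreductase, and mature unlabeled after the rinse. The bright skin shows that the click chemistry works.

These are the possibilities, likeliest first:

1. The divisions precede the label. Add EdU with the ronidazole and keep it in through recovery, at your current concentration, refreshing daily.
2. Some of the new cells are survivors. Immature hair cells with little nitroreductase can escape, then brighten and look like replacements. Fix a group at washout and count with otoferlin or parvalbumin plus DAPI. If many remain, select brighter carriers and titrate up freshly made ronidazole.
3. Neuromasts label less efficiently than skin. Bright EdU in neighboring supporting cells rules this out. If they are faint too, try 500 µM EdU, permeabilize longer and repeat the click with fresh ascorbate.
4. Supporting cells are converting without dividing. Lateral line regeneration is mostly mitotic, so I'd only pursue this if ablation is complete and continuous EdU still fails.

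One clutch can sort this out. Give EdU during treatment only, recovery only, or throughout, each with DMSO siblings, and fix all three 24 h after the rinse. Add the washout group, also given EdU. Use about ten larvae per group, score the same three to five neuromasts, and record both the number and fraction of labeled hair cells, since longer labeling raises the control baseline too. If the treatment-only and continuous groups label well, it was timing.

For a positive control, give siblings 400 µM neomycin for 30 to 60 minutes, followed immediately by EdU for 48 h. Most replacements should label. That is also your fallback if you need a sharply timed injury, while time-lapse imaging is the way to establish direct conversion.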